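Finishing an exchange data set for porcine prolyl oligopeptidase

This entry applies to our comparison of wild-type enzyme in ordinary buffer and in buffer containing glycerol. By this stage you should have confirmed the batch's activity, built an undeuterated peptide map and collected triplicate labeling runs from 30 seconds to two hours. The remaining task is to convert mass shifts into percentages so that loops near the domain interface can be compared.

1. Split the enzyme between two tubes for fully deuterated controls. The standard single tube can lose proline- and alanine-containing peptides, because this enzyme can cut itself in guanidine although it prefers short substrates.
2. Preincubate one with a tight-binding active-site inhibitor, initially at 13-fold molar excess for 30 minutes at 25 °C. Protection must precede unfolding. Assay it, since the necessary dose is not established.
3. Add only solvent to the other. This tube can supply the catalytic peptide, which a covalent inhibitor may mask.
4. Keep both in reducing, 6 M deuterated guanidine for about three hours at 25 °C. Match the labeling deuterium fraction so that the maximum applies to your samples.
5. Quench like the samples (pH 2.5, 2 M guanidine, 20 mM DTT) to reproduce their back-exchange.
6. Check intensities against the map, because the extent of loss is uncertain. Inhibitor rescue marks self-cleavage, and shared peptides should have matching centroids.
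7. Compute 100 × (m − m0)/(mFD − m0) from labeled, undeuterated and control centroids, using the inhibited control for rescued peptides. Flag peptides lacking any control as uncorrected.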